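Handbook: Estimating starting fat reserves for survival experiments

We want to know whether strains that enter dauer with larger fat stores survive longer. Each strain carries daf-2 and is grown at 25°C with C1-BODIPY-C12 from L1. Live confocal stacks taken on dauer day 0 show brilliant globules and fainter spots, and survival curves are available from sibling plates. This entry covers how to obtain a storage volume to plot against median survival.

1. Keep the brilliant globules in the mask. In fresh daf-2 dauers they are mainly lipid droplets. Removing them as gut granules, as one would in L4 larvae, would underestimate reserves and could scramble the strain ranking.

2. Before calculating, image day 0 daf-2; glo-4 animals with identical labelling and settings. They lack gut granules, so a retained pattern means granules add little. If the globules are lost, measure stores by fixed staining.

3. Stain fixed siblings with Oil Red O. A matching pattern gives positive support for an assignment that otherwise rests on limited evidence.

4. Calculate each globule's volume as πd³/6, where d is its diameter, and sum over the same body region in each worm. Use equally aged animals, because droplet size changes during dauer entry.

5. Plot each strain's mean against its median survival. Treat the volume as an index, since the control cannot show that every object is a droplet.

6. Repeat step 2 before adding later imaging days, because the assignment may not hold in older dauers.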